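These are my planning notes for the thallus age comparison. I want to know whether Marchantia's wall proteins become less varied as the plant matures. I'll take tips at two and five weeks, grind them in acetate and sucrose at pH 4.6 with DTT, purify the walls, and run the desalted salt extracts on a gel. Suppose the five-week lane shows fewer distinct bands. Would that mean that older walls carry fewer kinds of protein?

I need to get the grinding buffer right on the oldest tips before reading anything into that lane. At five weeks and this pH, Marchantia tips give dark brown to nearly black extracts even with DTT, and an Econo-Pac 10DG column doesn't take the dark material out. With such a sample, I couldn't tell a developmental change from a poor preparation.

Grinding with TCEP, DTT and PVPP together gives usable extracts across my whole age range. TCEP is a likely reason, though only the combination is known to work, so I'll begin with all three.

First, I'll make 5 mM sodium acetate with 0.4 M sucrose, protease inhibitors and 1% PVPP. From that I'll prepare one buffer with 20 mM DTT, one with 30 mM DTT, and one with 20 mM DTT plus 10 mM TCEP, setting each to pH 4.6 afterward. A fourth will contain the full mixture left unadjusted. I'll note its pH, because TCEP hydrochloride can pull such a weak buffer down.

Next, I'll divide one batch of five-week tips into two grinds per buffer, all handled for the same time. At only about 20 µg of protein per gram of fresh tissue, each grind needs several grams.

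Then I'll purify the walls, extract with salt and line up the tubes. If only the two containing TCEP stay pale, TCEP itself helps. If 30 mM DTT works too, extra reductant is sufficient. If only the unadjusted mixture works and its pH is lower, that points to acidity. If everything darkens, the recipe doesn't transfer to my plants.

Finally, I'll desalt, measure yields and look for distinct bands that agree between duplicates. Light brown is fine.

I'll prepare both ages in the one buffer that keeps the old tips' extract pale with enough protein and clear bands, and judge the effect of age from those lanes.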